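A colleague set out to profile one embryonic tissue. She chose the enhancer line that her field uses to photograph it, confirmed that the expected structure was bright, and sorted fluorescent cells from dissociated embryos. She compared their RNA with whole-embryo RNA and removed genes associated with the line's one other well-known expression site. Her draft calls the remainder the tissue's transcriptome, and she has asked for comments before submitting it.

First, reimage the exact construct at high gain, through the whole embryo and across the collection window, and write down every site of fluorescence. Seeing the expected structure shows only that the target is included. The sorter also took any other sufficiently bright cells.

The fly breathless enhancer illustrates the risk. Its reputation is for trachea and midline, yet its activity reaches amnioserosa, lateral ectoderm and endoderm. Removing the familiar second site, as this draft does, would leave three others.

Next, she should try several gates and use qPCR to compare sorted cells with embryos for markers of the target, every other fluorescent site and a dark tissue. Lingering dark-tissue markers suggest carryover and justify tighter gating. If another fluorescent site is enriched as strongly as the target, she needs a new enhancer or two intersecting labels, checked afresh.

Should enrichment remain modest, the draft should say "reporter-positive cells" and support individual assignments with staining. The data would still serve for ranking candidates or as a basis for comparing mutants with controls.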